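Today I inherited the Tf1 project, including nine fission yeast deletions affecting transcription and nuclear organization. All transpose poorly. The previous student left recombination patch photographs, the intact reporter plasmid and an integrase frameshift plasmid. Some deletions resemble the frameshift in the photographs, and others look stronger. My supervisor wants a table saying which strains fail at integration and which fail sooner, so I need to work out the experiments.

What would a strain look like if only integration failed? It would still contain integrase, which helps cDNA recombine without catalysis. Protection of cDNA might explain that, although it is unproven. My frameshift lacks the protein, so it cannot represent such a strain. I should expect about two-thirds of wild type from inactive integrase and somewhat under half from the frameshift. The deletions resembling the frameshift could thus be missing a third of their expected signal.

1. I will build the missing control first, making several active-site substitutions and verifying that each abolishes integration with protein levels intact.

2. I will run these, wild type, the frameshift and the nine deletions with the same reporter in replicate liquid cultures. I need recombinants per viable cell, because those photographs could conceal two- to fourfold reductions.

3. I will express each frequency as a fraction of wild type, R, and average the catalytic mutants to obtain B. The expected two-thirds comes from only a few alleles, so my measurement takes priority.

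4. I will fix a cutoff a little below B, using the spread among alleles and cultures, and tabulate R/B. With B at 0.67, requiring R of at least 0.60 would be reasonable. Anything lower suggests a problem in expression, reverse transcription, import or recombination. A far steeper transposition loss could mean an additional integration defect.

5. I will quantify Gag and integrase in all nine and set aside any reduced twofold or more, even if they pass.

6. I will introduce the frameshift element into the remaining strains. Their signal should sink to the parental frameshift level if integrase accounts for the excess.

7. I will measure mature cDNA on a DNA blot, which cannot tell me whether it enters the nucleus.

My table will say "late-step candidate" for strains that clear everything. R/B is too indirect to justify more.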